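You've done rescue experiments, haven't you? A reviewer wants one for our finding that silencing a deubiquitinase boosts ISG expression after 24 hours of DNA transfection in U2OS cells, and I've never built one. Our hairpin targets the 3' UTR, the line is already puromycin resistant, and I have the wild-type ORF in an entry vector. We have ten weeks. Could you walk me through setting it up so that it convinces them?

I haven't worked at a bench, but this is a standard rescue, and ten weeks is enough. Your ORF escapes the hairpin provided it carries none of the targeted UTR.

1. In weeks 1 and 2, sequence the ORF and make a catalytic mutant (usually cysteine to alanine, unless it's a JAMM metalloprotease). Recombine both into a blasticidin lentiviral destination vector with a modest promoter such as PGK. Avoid transient rescue, since plasmid DNA is your stimulus.
2. In weeks 3 to 5, transduce control and knockdown cells with wild type, mutant or a neutral insert at an MOI near 0.3. Select pools at your kill-curve dose, usually 5 to 10 µg/mL.
3. In week 6, blot for near-endogenous expression, with and without 24 hours of DNA. Check by 3' UTR qPCR that the endogenous transcript stays down after stimulation. Transfected DNA can sometimes bring a silenced transcript back even when its level in controls doesn't change, which could leave you a smaller effect to rescue.
4. In weeks 7 to 9, run three independent experiments with mock and DNA transfection, measuring your original ISGs and checking that uptake is comparable.

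The convincing result is wild type restoring control ISG levels while the neutral insert doesn't. An equally expressed mutant that fails supports a catalytic role, while one that rescues suggests scaffolding.

If expression is too high, use a doxycycline-inducible vector and titrate. Start a second hairpin or CRISPR pool now as insurance, choosing CRISPR if your existing RNA shows the knockdown fading after DNA.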